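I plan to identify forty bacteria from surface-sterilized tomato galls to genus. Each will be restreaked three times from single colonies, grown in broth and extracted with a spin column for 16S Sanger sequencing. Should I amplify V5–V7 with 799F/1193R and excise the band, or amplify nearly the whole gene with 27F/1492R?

Mixed traces are what people usually fear, but three rounds of single-colony purification should take care of those.

The mention of galls raises another thought: a faint target can be drowned out when something far more abundant responds to the same assay. In ground gall tissue, chloroplast and mitochondrial rRNA genes can supply over 90% of reads even with discriminating primers and size selection. That varies between labs, so anyone sequencing tissue should check with a pilot, and add host-matched, C3-spacer blocking oligos if host reads stay high.

For that to happen, though, plant DNA has to be in the tube. Yours will come from broth cultures, several transfers away from the plant. There are no organelles to exclude, and the shorter amplicon would only cost you taxonomic information.

Take your second option. Amplify with 27F/1492R, clean up as usual and sequence from both ends, with no blockers or host-read pilot.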